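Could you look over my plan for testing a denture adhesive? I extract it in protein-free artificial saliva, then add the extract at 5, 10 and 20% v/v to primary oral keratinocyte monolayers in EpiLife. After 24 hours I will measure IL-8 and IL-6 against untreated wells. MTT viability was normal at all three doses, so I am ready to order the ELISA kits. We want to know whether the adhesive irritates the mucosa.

Use the first kit on saliva that has never touched adhesive. At your percentages, the salt solution alone can raise IL-8 dose-dependently, up to roughly 15-fold, with normal MTT. Your design would blame that on the product.

1. Expose cells for 24 hours to 0, 1, 2.5, 5, 10 and 20% blank saliva. Measure both cytokines neat, 1:5 and 1:25.
2. Divide each blank by medium alone. Take the highest percentage within a tolerance set beforehand from control variability.
3. If none passes, extract in medium or pilot full-thickness oral tissue with saliva containing mucin and enzymes. Tissue IL-8 appears less affected, although IL-6 can fall.
4. Top up every adhesive dose with blank saliva to the chosen percentage, and divide its response by that matched blank. Report concentrations and the blank's own effect too.
5. Confirm that a known inflammatory stimulus still gives a clear response in this vehicle.

Evidence on the size of the background is thin, so rely on your own blanks and repeat with other donors.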